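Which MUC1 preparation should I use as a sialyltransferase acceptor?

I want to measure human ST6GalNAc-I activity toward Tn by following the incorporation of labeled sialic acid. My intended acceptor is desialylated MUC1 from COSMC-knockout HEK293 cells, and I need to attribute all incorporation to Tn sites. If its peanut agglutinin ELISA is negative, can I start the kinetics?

Check the acceptor first, since your enzyme also accepts core 1. In COSMC-knockout HEK293 cells engineered for core 3, MUC1 shows minor glycopeptides assigned as core 1 by mass spectrometry, which that ELISA apparently misses. Labs' results are mixed, so your batch needs its own answer.

Digest some and search serine and threonine for variable Hex1HexNAc1 (365.1322 Da) together with Tn (203.0794 Da). Count core 1 only when electron-transfer fragments confine it to one residue. Because you need it absent, a C1GALT1 knockout is a workable source. Verify that product the same way, then begin the kinetics.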